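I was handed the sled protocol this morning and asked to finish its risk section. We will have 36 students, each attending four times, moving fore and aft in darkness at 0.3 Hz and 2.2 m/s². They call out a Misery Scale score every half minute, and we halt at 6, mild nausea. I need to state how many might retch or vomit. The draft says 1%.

I can't keep that figure. It assumes that mild nausea gives us time to react, yet people can retch within 30 seconds, even after their scores have levelled off. Over four visits I should expect roughly a quarter to retch or vomit, so 36 × 0.25 gives nine students. Either our consent and cleanup treat that as expected, or we halt at the first score of 5 or more, perhaps 4. The estimate is loose and earlier stops are unproven, so I'll pilot our choice and keep watching after we halt.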